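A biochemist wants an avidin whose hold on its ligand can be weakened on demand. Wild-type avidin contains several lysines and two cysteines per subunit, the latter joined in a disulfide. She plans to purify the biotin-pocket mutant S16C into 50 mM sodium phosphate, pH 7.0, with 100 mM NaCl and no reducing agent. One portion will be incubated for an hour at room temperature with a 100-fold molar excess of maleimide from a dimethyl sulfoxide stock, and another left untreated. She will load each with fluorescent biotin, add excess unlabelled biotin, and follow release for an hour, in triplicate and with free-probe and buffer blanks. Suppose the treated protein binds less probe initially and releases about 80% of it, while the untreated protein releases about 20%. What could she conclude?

I start with what maleimide can reach. The native cysteines are joined in a disulfide, and with no reducing agent they should remain unreactive. That leaves Cys16 as the only free thiol, at a position where serine normally hydrogen-bonds to biotin's ureido oxygen. Adding a succinimide ring there should both obstruct binding and speed release.

Could the hundredfold excess act through lysines instead? At pH 7.0 they are almost entirely protonated, and maleimide reacts with thiols roughly a thousand times faster than with amines. A little amine modification is possible in an hour, but to explain this result it would have to disturb most of the sites that still bind probe. Scattered modification of surface lysines is unlikely to do that, particularly as avidin tolerates routine amine labelling well.

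I also wonder about damage from the solvent or the incubation. Avidin is very stable, and the few percent or less of dimethyl sulfoxide expected from a stock should do little at room temperature. Destroying some protein could lower initial binding, but it would not readily make the surviving sites release faster. Likewise, because release is expressed as a fraction of bound probe, lower loading does not by itself explain 80% against 20%.

Assuming single exponentials, I get rough dissociation rates of 1.6 per hour for treated protein and 0.22 per hour for untreated protein, about a sevenfold difference. Incomplete modification would make that an average over different sites.

She can conclude that maleimide treatment weakens S16C avidin's hold on fluorescent biotin, most probably by modifying the introduced pocket cysteine. Wild-type avidin treated identically, alongside a solvent-only portion, would confirm that assignment, and I would expect little change in either. Since she treats before loading, she has shown a chemical way to weaken binding, while triggering release from an already occupied pocket would need its own test.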